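An enzyme can be silenced by whatever arrives with its substrate. Consider a sugar polymer that diatoms secrete. Concentrate and desalt their medium, add the enzymes that detect it, and you may see nothing, possibly because other polymers inhibit them. Purify it further and the signal appears. Activity on clean material guarantees little about a mixture.

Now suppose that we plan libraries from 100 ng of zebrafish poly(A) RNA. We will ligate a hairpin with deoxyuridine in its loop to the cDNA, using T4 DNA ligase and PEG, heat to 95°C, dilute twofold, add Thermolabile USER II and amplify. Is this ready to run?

Our spent ligation is the crude medium, and USER II is the enzyme asked to work in it. We should expect closed hairpins, poor amplification and lost transcripts, although the reason for the inhibition is unknown.

In fact, only about 10% of ligated product gets cut in that mixture. Testing free adapter in ligation buffer would fool you, because about 97% of a stem design gets cut there. So make two changes. Move the deoxyuridine into the stem, which simply proves the better position. Then column-purify before cleavage, accepting about 9% loss to reach about 86% cutting. Give the eluate fresh CutSmart and 2 U of enzyme for 15 minutes at 37°C, and purify again before PCR.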